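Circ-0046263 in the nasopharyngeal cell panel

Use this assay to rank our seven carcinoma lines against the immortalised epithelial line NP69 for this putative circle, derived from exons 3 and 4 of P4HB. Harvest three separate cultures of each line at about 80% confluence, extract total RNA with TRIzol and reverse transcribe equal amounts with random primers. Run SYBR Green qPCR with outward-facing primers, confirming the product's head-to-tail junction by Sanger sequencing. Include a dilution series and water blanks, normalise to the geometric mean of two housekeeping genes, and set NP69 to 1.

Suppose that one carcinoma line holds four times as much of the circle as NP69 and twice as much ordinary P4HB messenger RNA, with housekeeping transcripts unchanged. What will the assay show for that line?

Outward-facing primers amplify any template in which exon 4 is followed by exon 3, so a genomic rearrangement or trans-spliced linear RNA could in principle give the same product as the circle. To distort the ranking, however, it would have to supply a substantial share of the junctions. A genomic duplication would normally break within introns, so its DNA would not give the exact exon-to-exon join seen by sequencing. Its transcript could, but that requires a particular rearrangement which nothing here suggests, and trans-splicing is generally rare in human cells. Neither is likely to shift a fourfold difference appreciably.

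The line will read about 4, with NP69 set to 1. If the dilution series shows near-perfect efficiency, its junction product will cross threshold about two cycles earlier, while the housekeeping values stay level. Random primers copy the circle without needing a poly(A) tail. The doubled P4HB messenger RNA adds essentially nothing, because the primers point away from each other on that template. Report the mean and spread of the three cultures, and rank the line accordingly.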